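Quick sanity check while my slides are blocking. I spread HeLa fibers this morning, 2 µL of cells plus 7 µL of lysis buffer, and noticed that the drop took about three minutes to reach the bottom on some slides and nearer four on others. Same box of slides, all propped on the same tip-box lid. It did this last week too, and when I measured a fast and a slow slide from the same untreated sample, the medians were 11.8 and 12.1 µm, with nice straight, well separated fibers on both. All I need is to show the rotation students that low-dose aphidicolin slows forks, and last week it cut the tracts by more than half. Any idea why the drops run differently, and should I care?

You don't need to care, and your slides should be fine. Three to four minutes is a normal run time, and you've already done the right check. Medians of 11.8 and 12.1 µm differ by less than 3%, which is ordinary slide-to-slide scatter and tiny beside an aphidicolin effect of more than 50%.

The drops probably run differently for a few everyday reasons:

1. Slides wet slightly differently, even within one box, so the drop catches more on some than on others.
2. Each slide sits a little differently against the lid, which changes the angle, and the drops don't all start at the same height.
3. Small differences in pipetting, cell number and evaporation during lysis change the size and viscosity of a 9 µL drop.

None of these needs fixing while the fibers are straight and well separated, so carry on with the staining as planned. When you show the rotation students, put control and aphidicolin images side by side at the same scale. Last week's fast and slow slides would make a nice extra comparison, letting them see how small technical variation looks next to a real biological effect.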